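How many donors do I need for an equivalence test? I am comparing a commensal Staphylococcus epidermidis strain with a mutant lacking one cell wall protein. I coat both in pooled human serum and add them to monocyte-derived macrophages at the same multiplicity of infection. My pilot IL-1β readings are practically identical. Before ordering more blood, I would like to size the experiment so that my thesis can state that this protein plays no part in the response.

Hold off on the power calculation, because more donors cannot make this design support that claim. Your macrophages may be swallowing more mutant than parent, particularly with serum present. If release tracks load, twice the bacteria at half the activity would pass your equivalence test perfectly.

Redo the pilot with each strain both coated and uncoated. Plate the starting suspensions and compare growth in your infection medium. Spin the bacteria briefly onto the cells, wait about 30 minutes, then give about an hour of antibiotics shown to kill both strains extracellularly. Wash, gently lyse, and plate for colony-forming units (CFU). Calculate percent uptake as 100 × intracellular CFU / inoculum CFU.

Leave sister wells in antibiotics, and take later supernatants and counts from the same wells. Percent survival is 100 × later CFU / initial intracellular CFU. Also stain the bacteria in different colors before and after permeabilizing the macrophages. Internal ones show only the second color, including freshly killed ones that plates miss.

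Next comes the deciding control. Bacteria can provoke IL-1β from outside, and serum coating can reduce release even while increasing ingestion, so counts alone prove little. Test both strains, coated and uncoated, with and without cytochalasin D, and confirm the block by plating or staining. You can also titrate the inocula and compare release where intracellular loads match. Don't just divide cytokine by CFU, which presumes a linear response.

Equal release with excess internal mutant suggests a masked contribution if blocking reduces release or the mutant falls short at matched loads. If a confirmed block leaves release intact, don't blame uptake. If uptake, survival, and release all match, size your study using the variation in paired donor differences from this new pilot. The claim to test is "no detectable contribution at comparable intracellular load," since redundant stimuli could still cover for the protein.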